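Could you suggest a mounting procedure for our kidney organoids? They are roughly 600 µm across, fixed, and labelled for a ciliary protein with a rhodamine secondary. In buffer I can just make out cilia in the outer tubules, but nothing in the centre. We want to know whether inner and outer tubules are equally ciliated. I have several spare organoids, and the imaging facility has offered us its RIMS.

I would start with OPTIClear. Rhodamine belongs to the xanthene dyes, which lose brightness as the concentration of iohexol rises, and RIMS is about 80-88% iohexol. Your cilia have little signal to spare. Other iodinated contrast agents share the problem. OPTIClear softens it by using 32% iohexol and making up the refractive index with other ingredients.

Combine 2.0 g N-methylglucamine, 2.05 mL 2,2'-thiodiethanol and 3.2 g iohexol with a little water, bring to pH 7-8 with HCl, and top up to 10 mL. Rock washed organoids in at least three volumes for six hours at 37 °C. Image straight away in that solution, then store them in PBS.

Expect some loss even so. Experience is mostly with brain, so try each medium on your spares first. Record the same outer cilia before and after immersion at fixed settings, and divide their background-subtracted intensity in medium by that in buffer. Take the brightest option that also reveals central cilia, and use it with identical timing throughout.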